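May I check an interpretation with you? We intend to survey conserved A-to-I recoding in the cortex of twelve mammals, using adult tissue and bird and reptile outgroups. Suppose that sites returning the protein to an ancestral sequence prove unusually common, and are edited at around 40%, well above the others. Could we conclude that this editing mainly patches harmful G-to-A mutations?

That inference rests on a prediction coming true, without asking whether the alternative makes it too. An outcome expected under two accounts can be very convincing to someone who has considered only one.

Patching would certainly favour strong restorative editing. But so would an advantage of having two isoforms, since high editing is most affordable where the edited residue is already known to work. You might therefore describe valuable regulation as repair. All that restoration lets you conclude is that G was tolerated in the past.

The accounts differ over what happens afterwards: a patch should give way to genomic G at least at the neutral rate. Using all sites, infer ancestral editing with the tested descendant left out. Tally recoding and synonymous sites above 10% as N and S, and those below 5% as Nw and Sw. If weak sites prefer A and stronger unwanted editing is cleared at least as efficiently, the null allows at most S × Nw/Sw to prefer A, leaving the rest of N preferring G. Multiply these classes by background nonsynonymous and synonymous A-to-G rates respectively, and use simulation to test whether actual substitutions fall below the sum.

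Mammals have few conserved sites, so finding no deficit may mean little. Nor is there a settled precedent, as cephalopod analyses disagree for unexplained reasons. Report how your result responds to different species samples and, separately, to different definitions of ancestral editing.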